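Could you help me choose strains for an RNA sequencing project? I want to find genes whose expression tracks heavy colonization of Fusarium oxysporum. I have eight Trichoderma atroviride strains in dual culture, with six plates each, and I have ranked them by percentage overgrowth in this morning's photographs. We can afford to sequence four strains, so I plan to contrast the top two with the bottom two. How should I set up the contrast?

Check the ranking before you pay for sequencing. Trichoderma can slip into a Fusarium colony along the agar or pack more mycelium into the same area. One of your bottom strains could therefore be a heavy colonizer, which would confound the contrast.

1. Section one plate per strain vertically through the contact zone to look for buried growth.
2. From the others, take all mycelium within the Fusarium boundary, including the bottom layer and the Trichoderma on top. Weigh, freeze and grind each colony separately, and extract a weighed subsample.
3. Run absolute qPCR with Trichoderma-specific primers for a single-copy target, alongside tenfold standards and a Fusarium-only control.
4. Read copies per reaction from the standard curve. Multiply by the dilution factor, by elution volume over template volume, and by harvest mass over subsample mass.
5. Rank strains by mean log10 copies per colony. Avoid ranking by Trichoderma's share of the DNA, which also climbs when Fusarium declines.

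Then sequence fresh, replicated cultures of the strains at each extreme, provided their separation clearly exceeds the variation between plates.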